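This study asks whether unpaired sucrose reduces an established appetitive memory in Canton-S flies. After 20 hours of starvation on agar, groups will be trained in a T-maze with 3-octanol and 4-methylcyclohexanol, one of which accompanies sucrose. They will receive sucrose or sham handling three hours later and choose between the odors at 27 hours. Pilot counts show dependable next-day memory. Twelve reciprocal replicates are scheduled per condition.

The primary contrast will include only five-minute exposures in unscented agar vials matching the starvation housing, lined with either dried sucrose or plain paper. Exposures in the maze or with a novel odor will count as protocol deviations, because both spare the memory and would dilute the effect. This rule is independent of training location, since vials also work for vial-trained flies.

We will calculate (rewarded-odor choices − other choices)/total, average reciprocal pairs, and report sucrose minus sham with a 95% confidence interval. A decrease will indicate reduced expression, without establishing erasure.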